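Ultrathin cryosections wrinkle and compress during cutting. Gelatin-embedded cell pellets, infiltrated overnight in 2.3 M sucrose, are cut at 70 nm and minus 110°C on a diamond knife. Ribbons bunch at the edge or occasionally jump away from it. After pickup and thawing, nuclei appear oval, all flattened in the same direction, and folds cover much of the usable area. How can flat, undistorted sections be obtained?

Start with static control. Jumping ribbons indicate charging, which also makes sections cling and bunch at the edge. Nuclei flattened in one direction indicate cutting compression, which that sticking worsens and a slightly soft block adds to. Work through these in order, changing one thing at a time.

- Aim an ionizer at the knife edge from the manufacturer's recommended distance. Increase the output if sections stick, and reduce it if they lift or fly. Guide the ribbon away with an eyelash under very light tension.
- Cool the knife, specimen and chamber to minus 120°C and allow 15 to 20 minutes to settle. A harder block compresses less. Warm it a few degrees if sections start to crumble.
- Trim a clean rectangular face about 0.25 by 0.35 mm, with parallel upper and lower edges. Start cutting at 1 mm/s and try slower speeds.
- Move to a clean, unused stretch of edge and check the specified clearance angle, usually 6°. A 35° knife compresses less than a 45° one.
- Pick up three or four sections promptly, before the droplet freezes. A 1:1 mixture of 2% methylcellulose and 2.3 M sucrose preserves structure well. Plain 2.3 M sucrose spreads sections more strongly, so increase its proportion if folds persist, watching for overstretched Golgi.

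To locate the fault quickly, compare a section with the block face before pickup. Shortening along the cutting direction is compression, whereas a smooth, glossy ribbon that ends up folded points to retrieval. Check one grid after each change, dried in methylcellulose and uranyl acetate without labeling.

If the block still cuts badly, prepare a compact pellet in 10 to 12% gelatin and infiltrate cubes of about 0.5 mm in fresh sucrose, rotating overnight at 4°C. Some compression always remains, and cutting at 80 to 90 nm often gives much flatter sections with little loss of detail.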